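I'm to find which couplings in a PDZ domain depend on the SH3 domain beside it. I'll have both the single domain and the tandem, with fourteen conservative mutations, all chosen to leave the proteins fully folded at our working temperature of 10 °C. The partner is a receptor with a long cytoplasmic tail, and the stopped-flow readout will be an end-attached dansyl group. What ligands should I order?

Unfolding is the usual objection to mutant cycles, but these proteins will be folded where I measure them. I'm less comfortable about having to cut a piece from a larger partner. A coupling is a property of everything in the bound complex, so where I cut, and where that leaves the dye, may enter the answer.

If I take only the receptor's last six residues, I could credit SH3 with couplings that exist only with that dansylated fragment. Could I just confirm that a longer piece binds equally well, or mutate a second peptide position? No: strong distal couplings can pass both checks and still vanish on extension. Nobody knows why, so I can't predict whether mine would.

I'll order six- and fifteen-residue native tails together, each with and without the same substitution, and run both against both constructs. I'll take koff and kon from phases belonging to the same conformation, since the short peptide may show two. Then I'll subtract single-domain from tandem couplings at each length, distrusting gaps below about 0.2–0.3 kcal/mol even with careful replicates. Only differences that survive both lengths will go down as effects of SH3.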